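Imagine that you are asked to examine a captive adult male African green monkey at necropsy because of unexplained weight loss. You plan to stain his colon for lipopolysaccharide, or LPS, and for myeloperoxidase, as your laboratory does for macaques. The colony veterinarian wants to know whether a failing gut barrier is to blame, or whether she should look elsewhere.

Put his slides beside those of healthy male green monkeys, ideally from his own colony, before you diagnose anything. We know of a captive population in which uninfected males stain as darkly for both markers as some rhesus with chronic SIV, while their epithelium is largely continuous and their axillary nodes are close to blank. Read him as a macaque and you could blame a normal colon and miss the real illness.

So measure positive area in the lamina propria, averaging 9–12 random fields at 200×, and ask whether he exceeds his peers. Next, stain for claudin-3 and trace what percentage of the lining lacks it in 3–4 stitched composites at 100×. Then stain colon and an axillary node for LPS-core and E. coli.

You do not need every result to be abnormal. Extensive breaks still count when the node is clean. If the evidence together points to damage, report it as a possible contributor. If all you have is dark staining that his peers share, tell the veterinarian to keep looking.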